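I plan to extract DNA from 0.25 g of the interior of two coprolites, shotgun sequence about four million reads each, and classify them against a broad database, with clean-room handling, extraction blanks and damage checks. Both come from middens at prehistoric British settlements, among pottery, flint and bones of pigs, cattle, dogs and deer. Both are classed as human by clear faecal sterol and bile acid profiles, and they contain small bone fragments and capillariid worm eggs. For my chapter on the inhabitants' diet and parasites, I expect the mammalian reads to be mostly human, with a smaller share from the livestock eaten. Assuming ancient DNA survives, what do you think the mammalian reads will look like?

Mammalian DNA in faeces comes from the producer's shed gut cells and from food. Digestion degrades much of the latter, so the producer is expected to dominate. Clean handling, blanks and damage checks address modern contamination, and interior sampling limits input from the midden. The prediction thus turns on who produced the coprolites.

Sterol and bile acid profiles record lipids in the deposit, including any that were swallowed. Clear profiles argue well against ruminants and pigs, which have distinctive markers. Dogs are harder to exclude. Their bile acids overlap with those of humans, and they are distinguished mainly by making little coprostanol. A dog that ate human faeces could pass on that coprostanol and give a convincingly human profile. Dogs were present at these settlements, and middens would have offered the opportunity.

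The other contents help to weigh the alternatives. Capillariid eggs can pass through either species after infected offal is eaten, so they do not establish a human source. Bone fragments can occur in human stool but are more characteristic of dogs. Digested bone also supplies calcium phosphate, which hardens dog faeces and favours their survival as discrete coprolites in damp British deposits, where human faeces tend to disintegrate. A scavenging dog accounts for the lipids, bone, eggs and preservation together, although a human producer remains possible for either specimen.

The mammalian reads, probably a small fraction of a largely microbial library, are therefore more likely to be mostly dog, with a smaller share from food animals such as pig and cattle, and little human DNA. The chapter should treat these specimens as direct evidence of the inhabitants' diet and parasites only if a comparison of damage-bearing dog and human reads supports a human producer.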